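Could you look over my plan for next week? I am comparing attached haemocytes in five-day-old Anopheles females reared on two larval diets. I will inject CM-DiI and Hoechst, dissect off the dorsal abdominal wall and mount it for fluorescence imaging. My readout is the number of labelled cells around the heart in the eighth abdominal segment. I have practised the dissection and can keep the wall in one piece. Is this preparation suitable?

Yes, go ahead and dissect. Dissection causes trouble with CM-DiI when the cells of interest lie in the thorax or first abdominal segment, because torn flight muscle picks up the dye and masks them. Counts there are best made through the cuticle of an unopened animal. Your field is in segment eight, at the opposite end of the abdomen, where whole and dissected preparations give similar numbers.

1. Deliver roughly 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, placing the needle well away from the posterior abdomen.
2. Give the living females 20 minutes at 27°C to label, and then immobilise them on ice.
3. Prepare and mount the dorsal wall as you have practised, taking care to preserve its hind end.
4. Score dye-positive cells with a nucleus, using identical segment boundaries on every slide.
5. Compare the diets with one count per female.

Process both diet groups in each session, hold the microscope settings constant, and code the slides so that you score them blind.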